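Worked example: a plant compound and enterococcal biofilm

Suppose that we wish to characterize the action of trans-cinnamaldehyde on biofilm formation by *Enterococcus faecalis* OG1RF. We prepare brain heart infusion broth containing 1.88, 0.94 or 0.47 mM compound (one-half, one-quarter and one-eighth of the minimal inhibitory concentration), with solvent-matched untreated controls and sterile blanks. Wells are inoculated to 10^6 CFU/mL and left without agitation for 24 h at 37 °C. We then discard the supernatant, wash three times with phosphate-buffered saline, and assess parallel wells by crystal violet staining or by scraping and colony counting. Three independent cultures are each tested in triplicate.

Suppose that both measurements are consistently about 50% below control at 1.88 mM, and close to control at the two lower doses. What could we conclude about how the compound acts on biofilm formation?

If I called this a specific antibiofilm effect and later proved wrong, where would the mistake have entered? I would look at the discarded supernatant, because nothing measures how well the whole culture grew. Solvent controls and sterile blanks could look perfect while the treated bacteria simply multiplied less.

Being below the MIC only means that visible growth occurs, and a culture with half the normal yield is still turbid. Crystal violet and colony counts would both fall with a smaller population, so their agreement cannot separate the explanations.

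Could growth suffer enough? A roughly two-fold deficit, just one doubling, could explain everything. Slower cultures can catch up by 24 h, but cinnamaldehyde disturbs membranes and metabolism, and a lower yield at half the MIC is quite plausible. An effect appearing only at the dose nearest the MIC fits that explanation.

I would conclude that 1.88 mM roughly halves attached biomass and recoverable cells under these conditions, but that the mechanism is undetermined. I would add growth curves and count both planktonic and attached cells in matched static wells. A proportional fall in both would indicate general growth inhibition, whereas less biofilm with unchanged growth rate and total yield would support a biofilm-specific action.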